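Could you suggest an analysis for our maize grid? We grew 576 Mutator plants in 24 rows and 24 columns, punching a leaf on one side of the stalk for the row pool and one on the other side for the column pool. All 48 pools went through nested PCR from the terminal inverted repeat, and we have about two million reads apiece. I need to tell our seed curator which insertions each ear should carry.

Each read descends from a junction copied through dozens of cycles, at an efficiency set by its repeat variant and flank. The two ends of one insertion can therefore differ enormously, and perhaps a quarter of real sites will show just one. Requiring both ends, or a heterozygote's supposed count, would discard good alleles. However, the same junction performs similarly in different pools, and your opposite leaves let you exploit that.

After validating the Mu bases beyond the primer, align the flanks and move reverse-read starts eight bases left to account for the nine-base duplication. Add the two ends together, even when one is zero. Scale every pool to the mean library total, then choose a low cutoff from stray counts in unrelated pools.

Give the curator every site clearing that cutoff in exactly one row and one column, assigned to the ear at their intersection. Sites confined to one axis are probably somatic, while those in several rows and columns need individual genotyping. Finally, check kernels for a selection of calls, including faint and one-ended ones.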